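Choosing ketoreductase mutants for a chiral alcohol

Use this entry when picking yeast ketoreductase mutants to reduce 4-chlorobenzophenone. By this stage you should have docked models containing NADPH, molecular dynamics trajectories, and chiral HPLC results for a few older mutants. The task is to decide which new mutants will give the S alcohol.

1. Reject nothing on unvalidated near-attack conformation counts. With aryl groups on the reacting carbon, counting may perform at chance however long you sample, apparently because decisive clashes and conjugation develop only at the transition state.
2. Cut a 300–350-atom active-site cluster and optimize both hydride-transfer transition states by density functional theory, which captures those effects.
3. Rank by ΔΔE = E(R-forming) − E(S-forming), since enantiomeric excess ≈ tanh(ΔΔE/2RT).
4. Reproduce known mutants of both preferences before ordering, because support for this approach is thin and comes from another enzyme class.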